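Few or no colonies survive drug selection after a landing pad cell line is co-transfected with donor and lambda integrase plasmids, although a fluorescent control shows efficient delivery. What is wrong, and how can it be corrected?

The likeliest problem is too little recombination, since fluorescence only proves delivery. Check the integrase first. Wild-type lambda integrase needs bacterial cofactors and works poorly in mammalian cells, so use a variant such as Int-h/218 or Int-C3. Sequence both plasmids, confirming that the donor's att site partners the pad's and that recombination gives the marker a promoter and an intact reading frame. Then try donor to integrase ratios of 3:1, 1:1 and 1:3 at constant total DNA.

Next, selection may be too early or too harsh for a single resistance gene. Wait 48 to 72 hours, replate below confluence and use the lowest dose that kills untransfected pad cells in about a week, or up to two for G418. If cells die before selection, reduce the integrase plasmid.

The pad may also be silenced or lost. Check it by PCR and by its marker, and thaw an early passage if either fails.

To separate these quickly, run junction PCR on purified DNA from unselected cells at 72 hours, alongside a donor-only control. A sequence-confirmed junction points to selection or marker expression, while none, even with nested PCR, points to recombination. If the donor carries both attB and attL, test for insertion through each. Int-C3 can favor joining attP to attL, which may leave backbone between the pad promoter and a promoterless marker behind attB. If so, remove attL or give the marker its own promoter.

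If events are simply rare, scale up to several 10 cm dishes. If a known good donor also fails in fresh cells, consider a Bxb1 pad or Cas9 knock-in.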